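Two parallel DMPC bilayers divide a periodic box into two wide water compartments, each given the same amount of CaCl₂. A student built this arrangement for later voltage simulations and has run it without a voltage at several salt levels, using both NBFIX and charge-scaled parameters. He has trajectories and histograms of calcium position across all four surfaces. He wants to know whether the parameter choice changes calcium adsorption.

A histogram keeps each ion's height and discards its neighbors. At all four surfaces, water and headgroups share the same heights, so an ion can trade lipid oxygens for water without changing bins. NBFIX favors exactly that trade. On phosphatidylcholine, similar histograms can thus conceal much weaker binding.

The measurement must restore the neighbors. Assign each calcium h = 1 if any phosphate or ester carbonyl oxygen lies within 0.325 nm, allowing for periodicity, and h = 0 otherwise. That radius should mark the first trough of the Ca–O radial distribution in both models. Sum h over ions, average over time, and divide by the lipids in all four leaflets.

Every adsorbed ion is also lost from solution. Calculate the remaining concentration at each compartment's center as 55.5 M times the calcium-to-water ratio. Check that the compartments agree and that ions keep exchanging, then plot adsorption against this concentration.

The same reasoning extends to phosphatidylserine once carboxylate oxygens are included, but the ranking of the models must be measured afresh.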